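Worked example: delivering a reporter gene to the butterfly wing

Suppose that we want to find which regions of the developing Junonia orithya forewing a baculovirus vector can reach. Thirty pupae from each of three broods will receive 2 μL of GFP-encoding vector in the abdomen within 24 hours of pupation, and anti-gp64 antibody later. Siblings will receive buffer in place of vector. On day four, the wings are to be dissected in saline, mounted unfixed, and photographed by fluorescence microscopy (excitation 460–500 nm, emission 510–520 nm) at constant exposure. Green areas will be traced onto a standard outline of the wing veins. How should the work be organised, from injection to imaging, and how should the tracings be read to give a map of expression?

Let's start with what could make a wing green. Cuticle, developing scales and damaged tissue can fluoresce under blue light, so we might trace something other than GFP. To spoil the map, that background would have to rival the reporter and occur mainly in vector-treated animals. Our buffer siblings show the ordinary background at the same age and exposure, and the narrow emission band favours GFP. Infection damage could add some signal, but it is unlikely to explain bright cellular patches in healthy-looking tissue. We can check doubtful patches in bright field and a red channel, where broad autofluorescence usually also appears.

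We also need to consider whether abdominal injection can reach the wing. Haemolymph circulates through the pupal wing, so the route is reasonable, although access may be uneven. That unevenness is part of what we want to map.

So we split each brood between vector and buffer, record age at injection, and use one vector stock and injection site. Both groups get anti-gp64 at the same fixed delay, allowing entry before the antibody limits further spread. We hold them at one temperature and record deaths and arrested development. On day four, we dissect both forewings, rinse away haemolymph, and photograph promptly in saline, with the same surface upwards and a matching bright-field image. Exposure stays fixed and below saturation.

We then set a threshold from the buffer wings, region by region, and trace only signal above it, excluding tears, folds and adhering cuticle. After aligning the tracings by their veins, we plot the fraction of surviving, scorable pupae positive in each region, including wholly negative animals in the denominator. The plan should give a sound map of where this vector produces detectable expression by day four. Blank regions mean no detected expression under these conditions, which does not prove that virus never arrived.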